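At 10 µM, the drug MK-8722 can depress respiration in muscle cells that still look healthy. It is used to activate the energy sensor AMPK directly, but struggling mitochondria activate that sensor too, exaggerating the drug's direct action.

Reserpine causes a similar confusion in Mycoplasma hyopneumoniae. It is added to block antibiotic pumps, but at the customary dose it hinders growth unaided, so the antibiotic appears more effective. Each tool impairs its host in a way that the assay cannot distinguish from the intended effect.

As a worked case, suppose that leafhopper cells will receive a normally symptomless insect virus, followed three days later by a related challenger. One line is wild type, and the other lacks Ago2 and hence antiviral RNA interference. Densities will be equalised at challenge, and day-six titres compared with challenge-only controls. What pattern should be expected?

Tolerance in one kind of cell is being assumed for a more vulnerable kind, where injury could add to the measured effect. The first virus takes the place of the drug, and reduced challenger yield is the ambiguous signal. The knockout may therefore appear to exclude as well as the wild type, or better.

For leafhoppers this remains a suspicion. In mosquito cells without RNA interference, an otherwise benign insect-specific flavivirus can cause severe damage, probably mimicking exclusion despite equal densities and equal challenge-only titres.

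Follow both lines with the first virus alone to day six. Since appearance can miss impairment, pair microscopy with MTT, and tabulate 100 × infected signal / mock signal beside each line's titre reduction. Unless viability is comparable, the result shows neither that Ago2 opposes exclusion nor that exclusion can do without it.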